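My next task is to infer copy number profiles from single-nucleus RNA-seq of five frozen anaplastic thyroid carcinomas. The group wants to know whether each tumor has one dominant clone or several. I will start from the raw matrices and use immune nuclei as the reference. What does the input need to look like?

I can only find clones among nuclei I keep. In some of these tumors, most nuclei are high-mitochondrial, including probable cancer nuclei that are scarce elsewhere, so a 5% mitochondrial filter could remove much of my subject. I'll set the limit at 50%, which holds on to that cluster, though it hasn't been benchmarked against lower values. Then I'll subcluster those nuclei and inspect gene counts, intronic reads and several markers per lineage. Profiles poor on all three go out as debris. The rest go into copy number inference.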